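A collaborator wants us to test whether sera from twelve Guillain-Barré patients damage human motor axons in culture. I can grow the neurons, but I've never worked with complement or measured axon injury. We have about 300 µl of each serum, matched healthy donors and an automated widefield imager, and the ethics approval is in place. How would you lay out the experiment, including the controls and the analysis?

I'd heat-inactivate all test sera (56°C, 30 minutes) and add one common source of active human complement, so that differences reflect the patients' antibodies. Use pretreatment samples where possible, since IVIg interferes.

Grow neurons for two to three weeks in 96-well plates, sparsely enough to resolve axons. First, titrate complement-preserved normal serum at 5 to 20% with a complement-fixing anti-ganglioside antibody as your positive control. Choose a dose that is harmless alone, and keep single-use aliquots at −80°C.

Apply test serum at 10% for an hour, then complement for about four hours at 37°C, adjusting from the pilot. At 50 µl per well, duplicates with active and heat-inactivated complement across three differentiations use 60 µl per serum. Treat healthy sera identically, and include medium, complement-only and positive controls on every plate. Randomise positions and avoid edge wells.

Fix gently, because injured axons detach, and stain for beta-III tubulin and C3c or C5b-9. Image nine fields per well at 20x. In Fiji, calculate fragmented area over total axon area, blinded and with fixed thresholds, and report total area too. Compare active-minus-inactivated differences between groups, with the donor as your n.

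Expect only some sera to injure axons, particularly from axonal cases, so obtain subtypes and ganglioside serology. Confirm hits by IgG depletion or C5 blockade. If nothing happens, check IgG and IgM binding.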